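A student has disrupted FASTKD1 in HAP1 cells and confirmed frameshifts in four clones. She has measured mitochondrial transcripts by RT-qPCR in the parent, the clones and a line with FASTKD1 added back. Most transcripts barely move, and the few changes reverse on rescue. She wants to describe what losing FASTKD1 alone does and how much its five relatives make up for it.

A knockout measurement is a difference between two cells, and it depends on everything both already lack. For any transcript, write the effect as D = knockout level − parental level.

Wild-type HAP1 sometimes lacks FASTKD2. In such a stock, deleting FASTKD2 should give D near zero, while deleting FASTKD1 compares two missing members with one. Extra clones and rescue share that background and cannot expose it. Laboratories disagree about the absence, and any resulting bias is unmeasured, so the starting state must be established locally.

It follows that she should assay all six members in her parent by RT-PCR and immunoblot, including enriched mitochondria and a mitochondrial loading control. A blank counts only beside a positive line, such as 143B for FASTKD2.

If FASTKD2 is absent, she should report this and measure D twice, with FASTKD2 restored in both parent and knockout, and with empty vector in both. A smaller magnitude after restoration supports compensation.

Finally, D includes secondary changes. She must therefore reblot the clones for relatives that rose or fell, and confirm that rescue resets them.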